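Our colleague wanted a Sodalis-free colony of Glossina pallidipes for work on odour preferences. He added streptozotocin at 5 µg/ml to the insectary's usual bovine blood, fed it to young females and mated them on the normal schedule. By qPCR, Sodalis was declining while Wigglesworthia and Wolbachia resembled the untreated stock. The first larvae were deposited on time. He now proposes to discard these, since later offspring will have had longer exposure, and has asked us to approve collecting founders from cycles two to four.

A quick approval would count on later offspring that may never exist. In G. morsitans morsitans, streptozotocin at 2.5–20 µg/ml permits a first deposition, but the ovaries atrophy and production stops. Wigglesworthia remains at normal density, which points to direct toxicity and makes his reassuring assays a poor guide to fertility. The pupae he intends to discard could be his only founders.

Continuous feeding at 0.5 µg/ml keeps that fly breeding while producing cleared offspring. However, the evidence is limited to one colony on horse blood, and the toxicity threshold is unknown. With a different species and blood source, he needs the following pilot.

1. He should keep the existing pupae and set up newly emerged flies on a narrow range of doses, such as 0.25, 0.5 and 1 µg/ml, beside an untreated group.
2. Each treated group should receive its dose in every meal, about every 48 hours. Females should mate at three to four days and remain on treatment while reproducing.
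3. For each cycle, through at least the second, he should divide larvae deposited by surviving females and compare with the controls. Wherever deposition ceases, ovarian dissection and Wigglesworthia measurement will help separate toxicity from symbiont loss.
4. He should store all pupae by dose and cycle, then test offspring by single-copy Sodalis qPCR and microaerophilic culture, with untreated flies as positive controls.
5. For Wigglesworthia and Wolbachia, he should calculate symbiont genome copies per host genome copy and compare with untreated flies of the same age.
6. He should adopt the lowest dose that combines cleared offspring with sustained fecundity, and size his cages from its measured yield.
7. Finally, he should intercross cleared offspring on plain blood, confirm clearance in their progeny and retest every two weeks.

We can approve scaling up once a dose passes both the clearance and the fertility checks.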